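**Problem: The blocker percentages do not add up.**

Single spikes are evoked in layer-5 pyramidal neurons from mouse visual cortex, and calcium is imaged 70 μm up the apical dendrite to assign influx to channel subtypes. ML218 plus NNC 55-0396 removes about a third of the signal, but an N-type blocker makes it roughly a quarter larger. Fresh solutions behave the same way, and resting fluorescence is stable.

Image the spike at 70 μm under each blocker before assigning shares, because subtraction assumes an unchanged waveform. N-type block can widen the spike by removing BK potassium channel activation, admitting extra calcium. Apply 1 μM iberiotoxin first, add the N-type blocker, and calculate 1 − both/iberiotoxin. A reduction now supports coupling, although its size describes the broadened spike.

The T-type mixture can lower the spike, probably exaggerating T-type influx. If it does, report both reductions, leave the share unresolved and try an unrelated blocker. Experience varies between laboratories, so confirm both effects in your cells.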